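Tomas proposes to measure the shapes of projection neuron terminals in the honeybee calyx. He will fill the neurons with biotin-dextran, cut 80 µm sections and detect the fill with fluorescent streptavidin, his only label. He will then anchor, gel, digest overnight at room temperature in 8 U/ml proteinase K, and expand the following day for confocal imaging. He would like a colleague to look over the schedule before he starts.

Streptavidin binding to biotin supplies all of Tomas's signal, so no antibody is involved. That matters because immunostained honeybee sections, which generally look dimmer once expanded, are worth giving a second round of primary and secondary after digestion, a step with anecdotal support. Here there is no antibody staining to repeat, and those four to seven days would add nothing to the filled terminals. His label will still be diluted by swelling, so he should set the exposure on the expanded gel. He should go ahead with his schedule as written.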